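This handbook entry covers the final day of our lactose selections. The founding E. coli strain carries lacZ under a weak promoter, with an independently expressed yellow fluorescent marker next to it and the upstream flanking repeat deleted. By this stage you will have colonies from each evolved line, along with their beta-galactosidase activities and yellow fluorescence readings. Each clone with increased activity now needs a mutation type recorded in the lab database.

1. Extract DNA promptly, because amplifications collapse without selection.
2. Include clones with unchanged yellow fluorescence. Duplications needing no repeat can beat promoter mutations while leaving out the adjacent, unselected marker.
3. Run qPCR on lacZ and a distant single-copy reference, since the marker cannot establish lacZ dosage. Calculate ΔCt as lacZ Ct minus reference Ct. At efficiencies near 100%, copies equal 2^(founder ΔCt − clone ΔCt).
4. Record amplification above the range of founder replicates, which shows single-copy scatter.
5. Sequence every promoter, because both changes can coexist. Leave clones with neither unassigned.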